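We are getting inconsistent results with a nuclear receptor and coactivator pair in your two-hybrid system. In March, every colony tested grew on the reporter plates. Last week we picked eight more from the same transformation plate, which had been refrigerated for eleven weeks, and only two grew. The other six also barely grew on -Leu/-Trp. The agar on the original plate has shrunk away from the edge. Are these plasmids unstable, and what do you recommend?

The old plate is a much likelier cause than unusually unstable plasmids. After eleven weeks on drying agar, many cells will have died or lost a plasmid, and poor growth on -Leu/-Trp makes those six reporter results uninformative.

Co-transform afresh and test six to eight colonies within a week, alongside controls, including any ligand at the concentration used in March. If they grow well on -Leu/-Trp but still vary on reporter plates, check the plasmid preps by digest, use fresh ligand if applicable, and blot for both fusions.

Keep sealed plates at 4 °C for no more than about four weeks. Freeze a few verified clones in 25% glycerol at -80 °C, and streak them on -Leu/-Trp for each experiment.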